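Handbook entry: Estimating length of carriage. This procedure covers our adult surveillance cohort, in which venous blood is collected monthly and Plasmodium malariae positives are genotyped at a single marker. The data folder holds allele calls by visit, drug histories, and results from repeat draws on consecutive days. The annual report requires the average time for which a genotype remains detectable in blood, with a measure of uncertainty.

Strings of matching alleles arise from persistent infection and, in relapsing species such as vivax, from liver reactivation. Models allowing both tend to fragment long infections and understate duration. P. malariae has no known dormant liver stage, so the standard analysis applies.

1. Fit acquisition and Weibull clearance without relapses, allowing for treatment because drugs end infections early.
2. Set the detectability prior from consecutive-day draws, because missed detections resemble clearance.
3. Report the mean and credible interval normally. Check recovery by simulation if detectability or Weibull shape is low, since either can shorten estimates.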